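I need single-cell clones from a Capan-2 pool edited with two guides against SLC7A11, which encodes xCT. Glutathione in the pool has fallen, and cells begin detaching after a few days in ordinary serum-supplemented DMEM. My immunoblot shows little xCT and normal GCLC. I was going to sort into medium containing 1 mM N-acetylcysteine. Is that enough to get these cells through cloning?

Sort into 1 mM N-acetylcysteine as planned, and maintain it during expansion. That supplement fails when GCLC is deleted. Such cells cannot synthesize glutathione, can die mainly by apoptosis, and are cloned in fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol. Your blot shows that GCLC remains. Your cells lack cystine import, so providing cysteine by another route lets them make glutathione and avoid ferroptosis. Findings differ among laboratories, so verify that your clones form colonies with N-acetylcysteine and that withdrawing it raises BODIPY C11 oxidation.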